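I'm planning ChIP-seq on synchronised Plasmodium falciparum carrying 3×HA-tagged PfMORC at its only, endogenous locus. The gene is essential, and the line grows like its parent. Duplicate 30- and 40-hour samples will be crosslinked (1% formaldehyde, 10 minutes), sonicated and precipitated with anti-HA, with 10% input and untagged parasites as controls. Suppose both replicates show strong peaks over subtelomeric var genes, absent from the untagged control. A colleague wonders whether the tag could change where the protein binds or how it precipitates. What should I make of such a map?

Your colleague's question is fair, since a tag can disturb a protein's folding or partners, and the untagged control cannot reveal that. To create these peaks, though, a small epitope of roughly 30 residues would have to send PfMORC to a specific gene family it normally avoids while leaving its essential work intact. The tagged protein is the only copy, is expressed from its own locus and supports normal growth, which argues strongly against serious mistargeting. Growth in culture doesn't test var regulation directly, so a subtle change remains possible, but nothing here suggests one.

The tag could also affect precipitation if it is buried in some complexes. That would mainly weaken or hide real sites, so it limits what you can say about missing peaks. It is a poor explanation for strong ones. Antibody cross-reaction or sticky chromatin could give false peaks, but those should also appear in the untagged parasites.

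The other thing I would consider is the region itself. The var genes share sequence and lie in heterochromatin, so ambiguous mapping and uneven shearing can distort coverage. Your input and untagged samples share those biases, however, and strong enrichment over both is unlikely to arise that way. Use uniquely mapping reads before assigning signal to individual var genes.

I would take the map as good evidence that PfMORC associates with subtelomeric var chromatin at the stages where you see the peaks, and I would go ahead as planned. An antibody against the native protein would be independent confirmation, but you don't need it to draw that conclusion. Because formaldehyde also captures proteins held through their partners, the map doesn't establish direct DNA binding, and showing that PfMORC silences these genes would take a depletion experiment.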